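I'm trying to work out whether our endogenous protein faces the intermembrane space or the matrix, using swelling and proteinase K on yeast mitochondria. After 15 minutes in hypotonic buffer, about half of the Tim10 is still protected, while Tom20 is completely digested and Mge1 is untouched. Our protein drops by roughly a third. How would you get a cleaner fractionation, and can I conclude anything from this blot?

You can't assign it yet. Swelling probably opened only half the mitochondria, and losing a third of your protein against half of Tim10 leans towards intermembrane space exposure, provided it survives protease without swelling.

Dilute the mitochondria at least tenfold into 10 mM MOPS, pH 7.2, with 1 mM EDTA, leave them on ice for 25 minutes, and pipette gently about 15 times. Digest with 50 µg/ml proteinase K for 15 minutes, then add 2 mM PMSF. If opening remains incomplete, titrate digitonin from 0.05 to 0.2%, keeping Mge1 protected.

Compare intact, swollen and Triton-lysed samples, each with and without protease, to exclude intrinsic resistance. Also probe Tim50 or Mia40, since soluble Tim10 leaks out. Disappearing with these markers indicates intermembrane space exposure, while tracking Mge1 indicates matrix.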